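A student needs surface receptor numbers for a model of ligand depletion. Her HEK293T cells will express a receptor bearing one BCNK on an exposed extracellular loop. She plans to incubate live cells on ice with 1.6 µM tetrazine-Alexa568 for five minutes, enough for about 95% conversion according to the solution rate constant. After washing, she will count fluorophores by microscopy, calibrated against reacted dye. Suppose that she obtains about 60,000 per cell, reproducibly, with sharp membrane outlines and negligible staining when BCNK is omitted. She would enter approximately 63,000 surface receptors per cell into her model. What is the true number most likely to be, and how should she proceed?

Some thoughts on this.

Dividing 60,000 by 0.95 assumes that every receptor carries an intact BCN that reacts as fast as the free compound. Reaching 95% in five minutes at 1.6 µM implies a rate constant of about 6,000 per molar per second, which is believable in solution. But unless it was measured cold, it will overstate the rate on ice, and a negatively charged dye approaching a loop within the glycocalyx may react more slowly still. There is little margin: a threefold slower reaction gives only about 63% conversion.

Then there is the history of the handle. The solution measurement used fresh BCN, whereas hers has spent hours in medium, in the secretory pathway and on the surface. Strained alkynes can be lost to thiol addition or oxidation, leaving a receptor that binds ligand but never takes up dye. Longer labelling would fix slow kinetics, but even a clean plateau would miss those receptors.

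Could anything push the count the other way? Omitting BCNK rules out dye sticking, though not incorporation at the amber stops of other proteins. I would expect that contribution to be modest beside an overexpressed receptor. Calibration against reacted dye handles the fluorescence change on reaction, and ice limits internalization. Sharp outlines and reproducibility, however, say nothing about the fraction labelled.

So the true number is probably above 63,000, plausibly by twofold or more, although these data cannot fix the factor. Findings on such a labelling shortfall in live cells are mixed from one lab to another. I am fairly confident of the direction and much less so of the size. She should treat 60,000 as a likely lower bound and measure surface sites independently, by saturation binding of a labelled ligand to identically prepared cells on ice, subtracting nonspecific binding and using enough volume to avoid depletion. That count of binding sites is the number to enter, since otherwise her model risks underestimating ligand depletion.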